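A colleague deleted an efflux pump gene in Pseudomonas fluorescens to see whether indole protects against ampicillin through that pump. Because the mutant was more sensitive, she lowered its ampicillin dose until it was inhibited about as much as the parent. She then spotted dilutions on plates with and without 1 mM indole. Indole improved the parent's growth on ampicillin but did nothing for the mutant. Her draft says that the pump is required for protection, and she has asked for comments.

The ampicillin was adjusted for the mutant, but the indole stayed at the parent's dose. A mutation can shift the concentration at which indole protects, and efflux mutants may need less. Her plates cannot distinguish such a shift from a lost response. She should proceed as follows.

1. Keep the matched ampicillin doses, provided that each sharply reduces growth without indole.
2. Test each strain at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without ampicillin. These ten plates per strain are the essential addition. If the mutant stays unprotected, add 0.05 mM and, if tolerated, 2 mM, and try neighbouring ampicillin doses.
3. Enclose each indole concentration separately, since the vapour also protects. Read everything at one time, such as 24 hours, since cells can consume small doses within hours.
4. Count the dilution spots, as broth MICs can miss the effect. Calculate P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N is the viable count at ampicillin dose a and indole dose i. Record empty spots as detection limits and flag doses where indole alone impairs growth.
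5. Regrow irregular or isolated survivors without either compound and retest them, because stably resistant cells can mimic protection.
6. Compare the whole curves. Reproducible protection at any dose rules out a strict requirement. A displaced peak suggests that the pump affects the effective dose, and a lower peak suggests that it contributes. Only a flat curve across tolerated doses, with protection restored by complementation, supports a requirement within that range.

The evidence for shifts is qualitative and mostly from Pseudomonas aeruginosa with ampicillin, so her own curves must establish the direction and size of any shift. For now, the draft should say that protection was not detected at 1 mM, which is consistent with a contribution but does not establish a requirement.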